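An immunologist naturally assumes that if mutant and parent bacteria draw equal cytokine from macrophages, the deleted protein is unimportant. Yet macrophages can swallow more of the mutant, and the extra load probably conceals a weaker stimulus per bacterium.

A food scientist likewise takes a softer gel to have a weaker protein network. But calcium-thickened pea suspensions trap air, and the voids left after heating probably soften the gel too. Each readout responds to something besides the property under study.

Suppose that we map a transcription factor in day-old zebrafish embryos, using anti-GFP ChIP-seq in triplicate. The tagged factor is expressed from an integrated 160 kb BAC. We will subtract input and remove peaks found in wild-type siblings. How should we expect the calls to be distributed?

Here too the samples differ in a second quantity that feeds the score, so whatever has more of it may be singled out. Peak scores reflect DNA abundance as well as binding, and BAC reads align to the clone's native locus. The factor's neighbours could therefore pass for targets.

In flies, suspect peaks can crowd the whole source interval despite both controls, probably through copy number. In fish this is a suspicion, so compare the interval's peak count with those of equally long flanking windows. By default, exclude all 160 kb and derive the motif from the remaining peaks. Restore a peak only on independent evidence, such as a strong match near a distinct summit, provided that such matches are uncommon in random windows of the interval.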